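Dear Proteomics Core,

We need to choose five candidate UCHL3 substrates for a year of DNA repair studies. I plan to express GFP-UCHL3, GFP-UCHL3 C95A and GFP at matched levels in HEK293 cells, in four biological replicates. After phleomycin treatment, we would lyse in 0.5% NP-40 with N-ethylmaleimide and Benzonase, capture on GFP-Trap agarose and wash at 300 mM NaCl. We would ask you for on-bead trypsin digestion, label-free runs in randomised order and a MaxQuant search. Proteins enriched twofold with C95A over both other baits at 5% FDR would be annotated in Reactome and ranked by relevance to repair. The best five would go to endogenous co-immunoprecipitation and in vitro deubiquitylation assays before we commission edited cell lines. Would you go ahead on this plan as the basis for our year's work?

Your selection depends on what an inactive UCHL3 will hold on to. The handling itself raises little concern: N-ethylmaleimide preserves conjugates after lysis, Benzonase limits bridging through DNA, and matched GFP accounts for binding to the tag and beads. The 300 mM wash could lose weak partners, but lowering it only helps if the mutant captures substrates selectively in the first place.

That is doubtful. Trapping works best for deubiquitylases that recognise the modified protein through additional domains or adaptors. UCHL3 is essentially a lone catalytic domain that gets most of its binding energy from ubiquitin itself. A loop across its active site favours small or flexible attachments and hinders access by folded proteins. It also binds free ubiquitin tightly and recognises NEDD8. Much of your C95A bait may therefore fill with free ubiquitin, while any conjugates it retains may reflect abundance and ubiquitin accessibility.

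Could a real substrate then prefer wild type? Reasoning only makes that possible, but it has been observed experimentally with UCHL3. Wild type retains Ku80 through 300 mM washes and, despite the loop, deubiquitylates it in vitro. C95A loses detectable binding, probably because ubiquitin plugs it. The evidence is qualitative, but your filter would discard such a protein.

Your controls would give no warning. GFP identifies background, matched expression says nothing about whether the binding site is free, and four replicates simply reproduce the loss. Validation can reject ubiquitin or NEDD8 passengers, but never examines discarded proteins.

Keep the experiment and change the selection rule. Test each UCHL3 bait separately against GFP, at twofold enrichment and 5% FDR, and retain hits from either. Treat wild type as the main bait, and include repair proteins found only with it when choosing your five for validation.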